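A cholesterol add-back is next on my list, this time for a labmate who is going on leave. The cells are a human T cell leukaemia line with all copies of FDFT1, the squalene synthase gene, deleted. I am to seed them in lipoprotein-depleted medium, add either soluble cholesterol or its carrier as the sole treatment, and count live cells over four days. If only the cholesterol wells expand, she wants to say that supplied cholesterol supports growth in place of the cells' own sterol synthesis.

An add-back means bypass as long as the block stays put, so I should think about what holds this one in place. The case that causes trouble is repression by 25-hydroxycholesterol. In activated human CD4+ T cells, giving soluble cholesterol with that oxysterol restores SREBP-2 target transcripts as well as IL-10, and the supposed bypass has also removed the repression.

Here the block is a deleted gene, and no oxysterol is being added. There is no inhibitor for cholesterol to counteract, and none for a carrier to hold outside the cells. Whatever SREBP-2 does, these cells cannot make squalene synthase, so sterol synthesis stays shut in both arms. Her claim is just that an external supply substitutes for that synthesis, which is what this comparison tests.

The ordinary reading is sound. I will seed equal numbers, run the two arms and plot the live counts for four days. If growth occurs only with cholesterol, I will tell her that the supplement bypasses the synthesis defect and that her sentence can stand.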